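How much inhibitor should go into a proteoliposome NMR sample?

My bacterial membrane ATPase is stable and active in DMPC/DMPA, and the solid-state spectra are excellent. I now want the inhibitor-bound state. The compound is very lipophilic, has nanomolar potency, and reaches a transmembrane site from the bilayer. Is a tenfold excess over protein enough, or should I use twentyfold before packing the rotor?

Either dose may leave activity close to the control. In DMPC/DMPA, this kind of inhibitor can need some 30 times more compound than in native-like lipids. Poor penetration is a possible cause, even for a lipophilic molecule. The evidence is limited, so check your own system before packing anything.

Reconstitute in your current mixture and a native-like one at equal lipid-to-protein ratios. POPE/POPG (4:1) suits an E. coli inner-membrane protein. Titrate both from equimolar to at least 300-fold, preincubating for one hour at room temperature, and express each ATPase rate relative to the solvent control in the same lipids.

Prefer changing lipids to raising the dose. With R inhibitors and L lipids per protein, the membrane mole fraction can reach R/(R + L). For R = 300 and L = 100, that is 75%, enough to risk aggregation or bilayer disruption.

Use the mixture and low dose that demonstrably inhibit. Confirm basal activity and the spectral fingerprint, then record a new inhibitor-free reference, because lipids alone can move peaks.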